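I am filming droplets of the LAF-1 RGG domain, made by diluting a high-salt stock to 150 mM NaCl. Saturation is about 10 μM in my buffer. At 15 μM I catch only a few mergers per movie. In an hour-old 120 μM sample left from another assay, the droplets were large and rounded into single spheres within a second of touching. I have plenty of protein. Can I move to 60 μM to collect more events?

Yes, go to 60 μM. Extra protein backfires when a sticky domain, typically dissolved straight from powder, stalls as tiny droplets that cannot merge. Your droplets are large and fuse promptly at twice the proposed concentration, even after an hour, so the usual reasoning applies.

The equilibrium volume fraction is (C − Csat)/(Cdense − Csat), where C is total protein, Csat is the saturation concentration and Cdense is the concentration inside droplets. In an unchanged buffer, the denominator cancels when you compare samples. You should get (60 − 10)/(15 − 10), or about ten times as much dense phase, and many more encounters.

Prepare the sample as before, accounting for the salt carried in by the larger volume of stock so that you still finish at 150 mM NaCl. Keep the pH and temperature the same. Load it into a sealed, passivated chamber and film near the coverslip as the droplets settle. Use a frame rate that captures several frames during each relaxation, and analyze pairs that are clear of their neighbors.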